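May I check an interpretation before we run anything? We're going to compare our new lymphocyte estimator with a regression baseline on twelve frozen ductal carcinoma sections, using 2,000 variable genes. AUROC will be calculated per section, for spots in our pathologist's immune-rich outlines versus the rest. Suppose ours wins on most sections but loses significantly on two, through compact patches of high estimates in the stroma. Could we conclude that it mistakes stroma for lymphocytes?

That conclusion rests on "the rest", a category nobody will have verified spot by spot. When a test disagrees with an unverified label, either may be wrong, yet the score always faults the test. Statistical significance cannot tell you which side erred.

Your patches could be invented signal, or real lymphocytes that were never outlined. In the second case, even a perfect detector's AUROC drops to about 1 − f/2, where f is the fraction of supposed negatives that are positive. A baseline that overlooks the patches can win, and you might then engineer away your estimator's advantage.

An expert's outlines can lack whole dense infiltrates, so have the disagreements regraded first. Take unmarked spots exceeding the section's upper quartile by more than 1.5 interquartile ranges, from both methods. Shuffle their image crops with an equal number from random other spots, plus outlined positives. A second pathologist, told nothing of groups or estimates, should rate infiltration from 1 to 3.

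Use a one-sided rank-sum test to compare candidates with random spots. Similar grades would suggest real false positives, although diffusion from nearby infiltrates could also explain those. Higher grades, resembling the outlined spots, would indicate omissions. In that case, rescore with reviewed spots corrected and with disputed spots excluded, and report the comparison as unresolved if the winner changes.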